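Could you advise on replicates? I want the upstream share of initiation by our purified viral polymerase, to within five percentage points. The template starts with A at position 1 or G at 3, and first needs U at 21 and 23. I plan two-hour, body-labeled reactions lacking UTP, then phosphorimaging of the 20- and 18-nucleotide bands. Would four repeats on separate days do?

Before counting repeats, notice that you're equating one size with one species. If two species share that size, every repeat adds them together, and the error never averages out. One antibody against the protein RUFY1 reproducibly inflates its total this way, by also binding an unrelated protein as big as RUFY1's short form.

Your extra contributor would be downstream RNA that escapes the stop at 21 and ends before 23, reaching 20 nucleotides. Omission stops can leak, so you might get tight error bars around a share that's much too high. Without 5′-end evidence, you can report only a range from zero to that share.

Pair each replicate with an otherwise identical γ-32P GTP reaction, with no phosphatase and with an inactive-enzyme control. Its long-to-short signal ratio, r, measures downstream read-through. In the body-labeled lane, divide the short band's signal by its number of labeled phosphates to get S. Downstream RNA is D = S(1 + r). Upstream RNA is U = (long-band signal − rSn)/m, where n and m count labeled phosphates in the read-through and upstream products.

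Provided further read-through is negligible and turnover is similar, the share is U/(U + D). Run a few pairs first, and choose your replicate number from the scatter in that corrected value.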